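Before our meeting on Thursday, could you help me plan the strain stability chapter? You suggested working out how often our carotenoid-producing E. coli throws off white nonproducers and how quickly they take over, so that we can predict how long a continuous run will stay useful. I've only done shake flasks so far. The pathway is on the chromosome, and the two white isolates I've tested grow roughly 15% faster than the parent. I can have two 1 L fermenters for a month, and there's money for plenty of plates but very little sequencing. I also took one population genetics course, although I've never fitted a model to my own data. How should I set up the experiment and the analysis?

I'd run both fermenters as chemostats twice, for about twelve days each, and count white colonies over time. That gives four independent takeover curves without sequencing.

- Use your production medium with limiting glucose, at the intended dilution rate. Otherwise, try 0.3 per hour, provided that is well below the producer's maximum growth rate. A 500 mL working volume then needs 3.6 L of feed daily.
- Start each run from a separate coloured colony with minimal preculture. Plate and freeze the inoculum, since any whites already there shorten the run.
- Sample daily, and twice daily once whites appear. Score a few thousand colonies early and about 500 during takeover, at 200 or so per plate. Keep colour development time constant and restreak doubtful colonies.
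- Record optical density and extracted pigment, because pale mutants can cut yield without looking white, and freeze samples as you go.

For the analysis, plot ln(white/coloured) against time. The straight section has slope sD, where s is the growth advantage and D is the dilution rate. Then fit white/coloured = (r0 + u/s)exp(sDt) - u/s to the counts by binomial likelihood, where r0 is the starting ratio and u is approximately the loss rate per division. Fit each run separately and report the spread, including time to a useful cutoff such as 10% white.

If your 15% holds, whites starting at one in 100,000 would reach 10% in about nine days and half in eleven. The advantage may differ under glucose limitation, so if the first pair shows no takeover, spike the second with 1% whites to measure it directly. Otherwise, use the first pair to predict the second.

Expect u to be your weakest number, because plating can't distinguish rare starting mutants from new ones. Serial transfers of ten or so flasks would add cheap replication and a fallback if a fermenter fails. For Thursday, bring the parent's growth rate in your medium and the yield loss you could tolerate.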